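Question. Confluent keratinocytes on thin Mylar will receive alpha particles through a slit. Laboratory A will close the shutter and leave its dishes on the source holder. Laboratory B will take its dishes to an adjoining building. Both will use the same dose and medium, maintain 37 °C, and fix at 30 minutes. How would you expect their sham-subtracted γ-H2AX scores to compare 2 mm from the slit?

Model answer. Only B sets the medium in motion while cells are responding. If a messenger simply spread from a single source, this might help it reach distant targets. If successive cells must regenerate it, mixing may instead lower its concentration at the cell surface and stall its advance.

Theory alone cannot say which effect wins. In confluent brain endothelium there is modest evidence that movement reduces distant damage, probably because dilution outweighs improved delivery. Keratinocytes also communicate through ATP and gap junctions, so my tentative prediction is that B will score lower and understate the undisturbed response. Its shams cannot compensate, having no radiation-induced signal to be diluted.

Because both cell type and radiation differ from the endothelial case, the prediction needs testing within one laboratory. Run stationary and carried dishes side by side, each with matched shams, fix all at 30 minutes, and compare the excess of positive nuclei over a predefined band. Until then, follow A in keeping cultures warm and still without a medium change, and flag B's figures as possibly too low.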